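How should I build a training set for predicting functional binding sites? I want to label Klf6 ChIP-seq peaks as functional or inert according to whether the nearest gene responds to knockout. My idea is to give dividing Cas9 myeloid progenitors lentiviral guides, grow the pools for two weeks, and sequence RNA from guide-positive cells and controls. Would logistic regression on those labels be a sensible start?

The model is fine, but two-week RNA could label working sites inert. Knockout signatures can vanish from dividing pools: that of Gata3 in mouse Hoxb8-FL cells can be evident on days 3–5 yet absent from day 7. Its reach beyond that case is unsettled and findings vary by lab, so test Klf6 yourself.

Sort the same cultures on day 4 after infection (day 2 is workable if the gene is essential) and day 14, each with same-day safe-locus controls. Train on the early labels unless the late response is equally strong.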